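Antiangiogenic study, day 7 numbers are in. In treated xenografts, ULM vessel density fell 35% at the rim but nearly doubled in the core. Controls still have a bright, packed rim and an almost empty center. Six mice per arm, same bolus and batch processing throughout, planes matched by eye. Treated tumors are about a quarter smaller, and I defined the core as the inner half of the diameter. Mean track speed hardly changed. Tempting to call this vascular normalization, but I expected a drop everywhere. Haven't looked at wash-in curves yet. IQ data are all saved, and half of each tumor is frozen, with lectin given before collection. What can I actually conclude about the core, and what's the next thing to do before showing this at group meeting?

You can conclude that ULM detects more vessels in the region you called the core, provided the effect holds across mice. Normalization is plausible, since pruning at the rim can accompany better central perfusion, but these data don't establish it. Doubling an almost empty map may be a tiny absolute change, and unchanged mean speed says little either way.

First check whether your code caps detections per frame. Even a cap above the expected bubble count could fill with bright rim signal and clutter, so pruning the rim would free slots for dim core bubbles. If frames reach a cap, rerun both arms without it, changing nothing else. Coherent vessels emerging in control cores, above the background in the gel, mean processing hid them. Uncapping also admits false localizations, so suppress clutter and noise before localizing for measurement.

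My next concern is geometry. If the vascular rim keeps its thickness as a tumor gets smaller, more of it can fall inside your core, and an off-center plane does the same. Smaller tumors also tend to have less necrosis, so treatment may have preserved central perfusion without restoring anything. The other concern is shadowing, where bubbles in the packed control rim hide those beneath.

Before group meeting, replot absolute density against distance from the B-mode edge in roughly 0.5 mm bands, with one curve per mouse. If the core advantage disappears at matched distances, your region definition probably explains it. Compare any similarly sized tumors across arms too.

Then pull wash-in curves from the IQ for the rim, core and tissue beneath the tumor. If deep tissue echoes dim as the rim fills, or the far rim is disproportionately weak in controls, suspect shadowing and reanalyze a later, sparser window. That also reduces bubble overlap. Earlier, stronger core filling in treated tumors without those signs supports a real perfusion difference.

The deciding test is in your freezer. Cut three to five sections per tumor near the central face, stain for CD31, and score the lectin-positive fraction blind in the same bands, with adjacent H&E for necrosis. A higher perfused fraction in viable core, plus better pericyte coverage by NG2 or alpha-SMA, would support normalization. Similar vessels with less necrosis would favor preserved viability.

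For now, show all twelve animals and, if the effect survives the cap check, title the slide "Lower rim and higher core ULM vessel density at day 7."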